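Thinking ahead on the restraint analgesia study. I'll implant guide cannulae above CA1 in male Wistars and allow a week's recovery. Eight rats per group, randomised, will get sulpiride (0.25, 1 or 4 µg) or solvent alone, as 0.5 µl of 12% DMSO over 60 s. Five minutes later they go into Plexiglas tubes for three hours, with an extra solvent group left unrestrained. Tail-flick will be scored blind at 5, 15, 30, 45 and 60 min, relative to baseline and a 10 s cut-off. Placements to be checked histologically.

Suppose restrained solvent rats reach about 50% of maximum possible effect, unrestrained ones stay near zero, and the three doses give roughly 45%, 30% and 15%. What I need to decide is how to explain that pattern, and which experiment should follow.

Tissue disturbance from 12% DMSO could alter pain responses, but every group receives the same infusion. Unrestrained solvent rats stay near zero and restrained ones show clear analgesia, so the solvent neither mimics nor abolishes the effect, and it cannot explain a dose gradient.

What these controls cannot see is whether sulpiride shortens latency independently of stress, through hyperalgesia or a warmer tail. With an illustrative baseline of 3.5 s, a fall from 50% to 15% is about 2.3 s. An independent effect of that size would take an unstressed rat to nearly 1 s, which is implausible three hours after a small hippocampal dose, although a minor contribution is possible.

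The likeliest explanation is that D2-like receptors in or near CA1 contribute to restraint analgesia, with sulpiride blocking it dose-dependently, by about 70% at 4 µg. Because the infusion precedes restraint, this does not separate induction of the analgesia from its expression.

The next experiment should cross solvent or 4 µg sulpiride with restraint or no restraint, using identical timing and recording tail temperature. Little change in unrestrained rats, alongside reduced analgesia in restrained ones, is the expected result and would confirm a stress-specific action.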